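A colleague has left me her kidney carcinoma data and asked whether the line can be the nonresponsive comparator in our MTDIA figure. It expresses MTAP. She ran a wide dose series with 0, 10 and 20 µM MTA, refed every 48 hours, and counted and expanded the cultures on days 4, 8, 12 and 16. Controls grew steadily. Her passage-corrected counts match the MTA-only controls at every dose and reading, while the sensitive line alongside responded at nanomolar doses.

My one concern with a negative MTDIA result would be that it was read too soon. When treatment stops at around six days, an MTAP-positive line may still be compensating, and its sensitivity can remain hidden until about day 12. A responding neighbor on the plate wouldn't rule that out.

Her counts run through day 16, though, with MTA supplied and replenished. There is no late downward drift, even at 20 µM, and the controls were still multiplying, so a growth effect had room to appear. Short exposure doesn't explain these curves. I can take them at face value, and I see no reason to request another run.

I'll plot treated counts as a fraction of the matching MTA-only control, next to the sensitive line. Since the ratio never approaches 0.5, I'll give the IC50 as greater than the top dose tested. The legend will state 16 days and the MTA concentrations. I'll write back today that the kidney line is a suitable comparator under those conditions.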